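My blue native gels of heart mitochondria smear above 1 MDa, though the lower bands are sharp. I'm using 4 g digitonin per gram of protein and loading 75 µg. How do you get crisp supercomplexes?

My first bet is too little digitonin for that much heart membrane, since incomplete solubilisation smears the largest species while sparing the small ones. Try 6 to 8 g/g and load 30 to 40 µg. One gel comparing 4, 6 and 8 g/g at 30 and 75 µg will separate a detergent problem from overloading, the next likeliest cause.

Use high-purity digitonin, dissolved at 95°C and cooled. Solubilise at about 5 mg protein per ml for 15 to 20 minutes on ice without vortexing, then spin at 20,000 g for 30 minutes at 4°C. Leave some supernatant behind, because a trace of pellet causes streaking. Add Coomassie G-250 just before loading, at a quarter of the detergent mass, and keep salt at or below 50 mM, avoiding potassium.

Run a 3 to 12% gradient in the cold, starting at 100 V until the sample has entered. Swap to cathode buffer with a tenth of the dye a third of the way down, and keep running until the front reaches the bottom, as supercomplexes sharpen late.

If every lane still smears, suspect the preparation. Use fresh mitochondria or pellets thawed only once, and remove myofibrils with an extra 700 g spin. A lane solubilised in dodecyl maltoside is a useful check, since a sharp complex I band near 1 MDa argues against degradation.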